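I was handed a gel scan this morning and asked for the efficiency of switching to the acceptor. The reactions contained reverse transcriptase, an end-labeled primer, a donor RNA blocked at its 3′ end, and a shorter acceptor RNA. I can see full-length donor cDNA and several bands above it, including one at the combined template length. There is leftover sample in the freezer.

My first impulse is to divide the upper bands by all completed products. But what tells me those bands contain acceptor? Only their length. A group II intron enzyme can jump onto another blocked donor, and internal entry could give just the size I expect. Unannealed primer starting at a template end might do so too. I don't know how much our enzyme does either.

So I'll rerun the leftovers, cut out each upper region, and sequence it with amplification that doesn't select for acceptor. I need two fractions of each region's total reads: c, with a correctly primed, complete donor copy, and a, with that copy continuing into acceptor. With I as region intensity and U as completed, unswitched signal including non-templated additions, my percentage is 100 × Σ(I × a) / [U + Σ(I × c)].

That weighting hasn't been validated, so I also want no-acceptor and primer-plus-acceptor lanes, inspected right at the expected size. If anyone needs a number today, I'll label the simple ratio an upper bound.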